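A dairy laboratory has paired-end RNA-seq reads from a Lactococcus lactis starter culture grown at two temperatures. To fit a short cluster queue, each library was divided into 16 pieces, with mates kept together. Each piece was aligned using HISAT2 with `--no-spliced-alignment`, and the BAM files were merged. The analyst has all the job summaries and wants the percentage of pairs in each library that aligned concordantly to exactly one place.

Start with how a pair comes to be called unique. The aligner searches for placements and reports only one. Counts from separate jobs can stand in for a whole-library run provided that this search does not depend on which other reads share the job.

Default HISAT2 breaks that condition, because it remembers splice sites from earlier reads. Those sites appear mainly to offer additional placements, so a job that sees only part of a library calls some otherwise multimapped reads unique.

Here, however, spliced alignment was switched off. No junctions are learned or used, and every pair is searched against the same possibilities in whichever piece it falls. Ordinary pooling is therefore correct.

Let N(i) be the number of pairs in piece i, and let U(i) be the number that aligned concordantly exactly once. Each pair belongs to one piece, so both counts add:

Unique percentage = 100 × [U(1) + … + U(16)] / [N(1) + … + N(16)].

Confirm that the denominator equals the library's input pair count, and report the result without any adjustment for splitting.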